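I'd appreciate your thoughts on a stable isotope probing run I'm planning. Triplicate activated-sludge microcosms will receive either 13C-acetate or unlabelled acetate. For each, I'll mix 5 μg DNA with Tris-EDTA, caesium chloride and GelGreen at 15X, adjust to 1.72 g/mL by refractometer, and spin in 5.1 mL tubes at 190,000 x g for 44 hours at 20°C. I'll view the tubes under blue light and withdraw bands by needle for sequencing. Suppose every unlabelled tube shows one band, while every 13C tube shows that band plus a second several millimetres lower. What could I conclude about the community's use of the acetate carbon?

The lower band appears only with 13C, and that comparison carries the conclusion. GC content affects buoyant density, and bound GelGreen can shift it too, but your unlabelled tubes have the same starting community, dye and spin. Neither would create a second band in only the labelled set. Full labelling adds roughly 0.04 g/mL, which is consistent with several millimetres of separation in this kind of gradient.

You could conclude that part of the community assimilated acetate carbon into newly made DNA, reproducibly across the three microcosms. A distinct lower band indicates substantial labelling, so those organisms drew much of their DNA carbon from the acetate, either directly or, particularly in a long incubation, through labelled products of other cells. The upper band contains DNA with little or no label, including that of organisms that used acetate without replicating much.

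Sequence both bands, along with material from the matching lower position in the controls. Taxa enriched in the 13C heavy band are the ones that grew on acetate-derived carbon.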